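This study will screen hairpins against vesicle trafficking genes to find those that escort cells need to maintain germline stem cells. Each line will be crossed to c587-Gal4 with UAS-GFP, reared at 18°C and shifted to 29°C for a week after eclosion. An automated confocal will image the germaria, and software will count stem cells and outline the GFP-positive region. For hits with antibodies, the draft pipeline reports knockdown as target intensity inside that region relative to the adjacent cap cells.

The proposed reference cells, the cap cells, are within reach of c587-driven RNAi even though they show no GFP. Gal4 levels below reporter detection probably supply enough hairpin, and expression in larval somatic precursors may contribute. Rearing at 18°C does not reliably protect them. Dividing by their signal could understate knockdown, and the GFP outline could cause cap cell requirements to be reported as escort cell requirements. Hits will instead be analyzed as follows.

**Expected territory.** For strong hairpins, we will assume heavy loss in escort cells, loss in early follicle cells, and partial to complete loss in cap cells. Germ cells should be spared. Retention in the terminal filament is presumed but unverified.

**Segmentation.** We will stain for each target under the screening temperature schedule and measure cells regardless of GFP. PZ1444 labeling, position and shape will define cap and escort cells.

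**Quantification.** The fraction remaining will be background-subtracted knockdown intensity divided by background-subtracted control intensity, within each cell type. This prevents naturally dim cap cells from being called depleted. Germ cells will provide the staining reference wherever they express the target.

**Confirmation.** Each map will be repeated with an independent hairpin and in females collected before the shift, whatever their morphology. Where loss begins early, we will add Gal80ts to limit it, recognizing that weak adult activity will remain after warming.

**Reporting.** A hit will be assigned to all the populations that lose protein. Hits without antibodies will be listed as somatic, with cell type unresolved. Where cap cells are depleted, an escort cell assignment will require another driver or cell-specific rescue, itself verified by staining.

**Limits.** Support for cap cell depletion is qualitative and comes from few proteins, so no fixed correction will be applied. Weak hairpins or long-lived proteins may spare these cells, and each hit needs its own measurement.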